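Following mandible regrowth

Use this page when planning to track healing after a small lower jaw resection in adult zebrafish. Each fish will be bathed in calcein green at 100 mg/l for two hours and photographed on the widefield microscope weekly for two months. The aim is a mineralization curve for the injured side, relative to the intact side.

1. Stain a few adults first, and look from below and sideways for glowing surface discs or rows. These breeding tubercle caps can go dark overnight and stain again 7–14 days later, mimicking bone loss and regrowth.
2. If none glow, restain in two weeks, since they may be temporarily dark. Otherwise, compare values with and without them.
3. If the difference matters, try excluding them by position, because baseline subtraction cannot remove a changing signal. Map them in reflected light and fluorescence, and omit every area they ever occupy on either side, with a margin for glow.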